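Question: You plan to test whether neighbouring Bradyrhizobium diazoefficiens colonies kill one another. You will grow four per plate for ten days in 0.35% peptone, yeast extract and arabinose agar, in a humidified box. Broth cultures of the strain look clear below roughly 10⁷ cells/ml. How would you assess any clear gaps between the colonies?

Model answer: Drying is the obvious worry over ten days, but the humidified box guards against it.

More important is that a benchmark from one setting is on offer for judging another. Benchmarks used this way make the new setting seem like the old. Ordinary mice bury many marbles, for example, so an experimenter who expects that of mothers with pups greatly overestimates their almost nonexistent burying.

Here the benchmark is broth, where clarity means few cells. Thin, hazy agar probably hides more, so judging by eye would understate survival and could suggest killing where none occurs.

In this system, apparent gaps hold about 10⁸ CFU/ml. Even clear agar 4 mm beyond an outer edge holds about 10⁷, some 100 times a steep extrapolation from the visible edge. I would disperse 100 µl of gap agar in 900 µl of diluent and plate triplicate 20 µl drops at total dilutions of 10⁻² to 10⁻⁶. Before claiming killing, I would also use live/dead staining and transfer gap agar to fresh medium, where merely suppressed cells should grow out.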